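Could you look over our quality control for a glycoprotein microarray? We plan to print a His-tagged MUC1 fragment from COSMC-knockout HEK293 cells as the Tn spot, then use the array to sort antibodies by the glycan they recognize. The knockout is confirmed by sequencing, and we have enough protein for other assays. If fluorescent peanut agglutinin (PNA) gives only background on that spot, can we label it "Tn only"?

That label needs mass spectrometry (MS), because a dark spot tells you nothing below the lectin's detection limit. In COSMC-knockout HEK293 cells engineered to make core 3, MS finds minor glycopeptides assigned as core 1 on a MUC1 reporter, and a PNA ELISA appears to miss them. Evidence in plain knockouts like yours is thin, and labs get different results, so test the printing stock.

1. Purify it by the His tag, since enrichment with the Tn-binding lectin VVA could leave core 1 behind.
2. Desialylate, digest and run LC-MS/MS with electron-transfer fragmentation.
3. Allow both HexNAc (Tn, 203.0794 Da) and Hex1HexNAc1 (core 1, 365.1322 Da) as variable modifications on serine and threonine. This matters most, because a closed search cannot return a glycan you omitted.
4. Call core 1 only where the fragments put Hex1HexNAc1 on one residue.

If a little core 1 would not alter how you classify an antibody, print this stock and label it with what you find. If the spot must be free of it, a workable route is to remove the synthase by knocking out C1GALT1, then print that product once MS has verified it.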